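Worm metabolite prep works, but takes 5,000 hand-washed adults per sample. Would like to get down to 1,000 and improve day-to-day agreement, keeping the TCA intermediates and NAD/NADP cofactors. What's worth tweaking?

A thousand adults should be enough if you scale down the extract and speed up washing. Collect synchronized worms on a 20 to 40 µm strainer, rinse off bacteria and snap-freeze in minimal liquid within two minutes, keeping age, food and timing fixed.

Bead-beat cold in 150 to 200 µL of 40:40:20 acetonitrile:methanol:water containing 0.1 M formic acid and labeled standards. Neutralize promptly with 8.7 µL of 15% ammonium bicarbonate per 100 µL, since acid destroys NADH and NADPH. Skip drying, run HILIC the same day and normalize to pellet protein.

Test 1,000 against 5,000 on three days, with a bacteria-only control and pooled QC. NADPH will probably fade first. If so, inject a little more or settle for 2,000 worms.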